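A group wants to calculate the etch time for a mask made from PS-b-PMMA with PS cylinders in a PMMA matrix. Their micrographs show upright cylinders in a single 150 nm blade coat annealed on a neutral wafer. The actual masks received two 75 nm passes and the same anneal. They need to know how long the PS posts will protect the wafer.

Mask lifetime is roughly post height divided by erosion rate, provided that posts exist. Whether they do follows from how the film forms.

A second blade pass can leave the first coat largely intact, so heating starts with two layers. To form domains, chains need only rearrange locally. To erase the layering, they must mix over greater distances, which takes longer. Once domains appear, diffusion slows further. Each layer can therefore select an orientation before the two join, and continued heating may preserve it. This sequence is inferred rather than directly observed.

It follows that the relevant starting unit is a 75 nm layer, and the thick single coat cannot establish the post height. PS cylinders can stand upright in one coat yet lie flat in two.

Check that the pass thicknesses add, and image an annealed 75 nm coat for a first prediction. Because a buried boundary differs from a free surface, section the real mask too. Calculate a lifetime only if the posts span it. Otherwise, return to single coats.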